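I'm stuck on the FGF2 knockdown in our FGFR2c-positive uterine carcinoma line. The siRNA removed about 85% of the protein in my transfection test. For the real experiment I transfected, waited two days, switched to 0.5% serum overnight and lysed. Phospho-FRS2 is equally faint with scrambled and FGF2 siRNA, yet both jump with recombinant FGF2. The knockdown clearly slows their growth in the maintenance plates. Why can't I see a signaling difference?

Most likely, the night in 0.5% serum erased the difference. These cells may need serum to keep making FGF2, and the medium change also removed what they had released. That would leave both groups at baseline, while the controls in your maintenance plates kept their supply. Recombinant FGF2 bypasses the missing ligand, so both respond.

Change to 10% serum medium the morning after transfection, then leave it for 48 to 72 hours and lyse quickly with vanadate present. Some FGF loops survive starvation, so run your starved protocol alongside and check whether FGF2 falls in the scrambled cells. Spike 100 nM PD173074 into extra scrambled wells for the last hour to define the floor. Aim for similar final densities and blot for FGF2, phospho-FRS2 and phospho-ERK.

- If the scrambled signal rises above the knockdown only in full serum, the prep was responsible, so drop the starvation.
- If phospho-FRS2 stays faint but the inhibitor lowers phospho-ERK, steady signaling is probably below your detection limit. Immunoprecipitate FRS2, or measure DUSP6 and ETV5 by qPCR.
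- If the inhibitor lowers signaling but the siRNA doesn't, check that the knockdown held until harvest. Residual matrix-bound FGF2 or another FGF may be enough, so try a second transfection and replating.
- If neither changes anything, even in full serum, the growth effect may be off-target or reflect intracellular FGF2.

Also repeat the growth assay with a second siRNA and try a rescue with 10 ng/mL FGF2. Rescue would support an extracellular loop even if phospho-FRS2 stays too faint to measure.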